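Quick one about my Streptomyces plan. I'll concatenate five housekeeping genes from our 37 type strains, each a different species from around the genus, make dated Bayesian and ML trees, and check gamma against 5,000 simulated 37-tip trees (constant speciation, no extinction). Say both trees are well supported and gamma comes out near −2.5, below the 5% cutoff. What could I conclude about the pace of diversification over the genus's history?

Suppose the analysis reports a slowdown that never happened, despite well-supported trees and a significant gamma. Saturation could have compressed deep branches, although a suitable substitution model should limit that. The larger weakness, which branch support cannot reveal, is that the simulations treat 37 tips as the whole genus.

Streptomyces has roughly 700 or more named species, so the sample covers about 5% at most, even before undescribed species are counted. Sparse sampling keeps deep splits while losing most recent ones, which makes constant diversification look like a slowdown. The bias need only shift gamma by about one unit to erase significance. Random sampling at 5% would give a rough expectation of −4 under constant speciation, and deliberately choosing strains from around the genus would push it lower still.

A gamma of −2.5 would therefore provide no evidence that diversification slowed, nor would it establish a constant rate. The null trees should be simulated at full genus richness, including larger totals for undescribed species, and pruned to 37 tips in a way that mimics strain selection. The apparent slowdown will very probably disappear, and recovering the real history would need much denser sampling.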